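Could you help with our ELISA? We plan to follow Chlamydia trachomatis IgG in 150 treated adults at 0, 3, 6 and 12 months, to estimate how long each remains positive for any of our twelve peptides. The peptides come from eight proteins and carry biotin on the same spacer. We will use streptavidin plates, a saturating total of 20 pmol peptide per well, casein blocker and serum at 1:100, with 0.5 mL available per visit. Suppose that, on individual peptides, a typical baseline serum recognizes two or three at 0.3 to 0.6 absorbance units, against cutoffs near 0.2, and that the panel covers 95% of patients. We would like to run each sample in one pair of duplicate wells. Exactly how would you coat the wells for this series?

My first thought is to premix all twelve peptides, since their shared biotin and spacer should let them load about evenly. But the surface is already saturated, so each would get only 20/12, or about 1.7 pmol, and adding more would not restore its density.

A typical serum recognizes just two or three, so most of that surface would be useless to it. If signal scales with density, the pooled baseline would run from 2 × 0.3/12 = 0.05 to 3 × 0.6/12 = 0.15, below the present cutoff.

Could it be better than that? Yes, high-affinity antibodies might still find excess peptide and give nearly additive signals. But wider spacing also reduces two-armed binding, so weaker antibodies may wash away. Nothing here tells me which will dominate, and the 95% coverage applies to individual peptides.

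I could use stronger serum or develop longer, but both tend to raise background, which need not fall with pooling. Smaller pools are also doubtful, since even pairs could turn 0.3 into 0.3/2 = 0.15, although labs have had mixed results on whether small pools lose signal. With antibodies waning from so near the cutoff, any loss risks making people appear negative months early.

Does the serum supply force pooling? Twelve peptides in duplicate at 100 µL need 24 × 100/100 = 24 µL of your 500 µL. The real cost is 150 × 4 × 24 = 14,400 wells, or 14,400/96 = 150 plates before controls. That is substantial, but it measures your endpoint directly.

So I would give up the single pair and coat one peptide per well, in duplicate, at 20 pmol in 100 µL PBS for an hour at room temperature, then wash and block with casein. Call a visit positive if any peptide exceeds its own cutoff, and run each person's four visits together so that drift does not resemble waning.

I am fairly confident this will preserve weak positives that a pool would miss, though I cannot say how many.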